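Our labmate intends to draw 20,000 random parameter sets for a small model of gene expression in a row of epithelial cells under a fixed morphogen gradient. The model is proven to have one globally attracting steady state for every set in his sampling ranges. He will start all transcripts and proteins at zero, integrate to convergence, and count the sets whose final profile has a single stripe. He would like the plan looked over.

A zero start deserves attention when a network can settle into more than one stable pattern. In random screens of the von Dassow segment polarity model, starting ci, ptc and their proteins at zero misses most sets that can make the stripes. There, the remedy is to solve that subnetwork's steady state for each set and use it outside the en stripe.

This plan is different because every sampled set has a single, globally attracting steady state, and only that state is scored. All starts therefore end in the same profile. Preloading the regulators could change the route and the time needed to arrive, but it could not turn a failing set into a passing one. Building a special start for each draw would leave the count exactly where it was.

The plan is sound as written. He should set all species to zero, integrate each set until it meets his convergence tolerance, apply the stripe criterion, and report the number of successes divided by 20,000.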